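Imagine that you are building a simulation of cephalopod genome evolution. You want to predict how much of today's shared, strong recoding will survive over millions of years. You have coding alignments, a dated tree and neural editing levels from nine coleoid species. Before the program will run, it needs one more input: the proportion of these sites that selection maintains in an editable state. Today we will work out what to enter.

You might enter the proportion that creates a new amino acid, writing off edits that restore an old one. Your whole forecast would then rest on a faulty division. An ancestral G tells you that G was acceptable once, and useful editing needs it to be acceptable too. Meanwhile, a novel residue might be best encoded permanently.

So keep both kinds, and imagine that every site just wants A or G. How many substitutions would that world owe us?

Choose a path and cover up its descendant, including when you filter for conservation, because a site that became G no longer looks edited. Call an ancestral site edited when two other species edit it, at least one from that ancestor's lineage. Average their levels.

Above 10% editing, count N nonsynonymous and S synonymous sites. Below 5%, count Nw and Sw. Assume the weak ones want A, and that selection clears strong unwanted editing at least as effectively. Then no more than NA = S × Nw/Sw want A, leaving at least NG = N − NA wanting G.

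Next, take ancestral adenosines retained in two other species and measure the path's A-to-G rates, nonsynonymous RN and synonymous RS. We are owed at least NA × RN + NG × RS substitutions. Did they happen?

Generate that world many times, with normal draws of every editing and substitution rate using binomial variances, then Poisson draws of NA and both substitution counts. The fraction of totals at or below reality is P. Now withdraw a never-substituting share of N until the median meets reality. That share is your input, for shared, strong sites only.

Enter it as a range, because laboratories disagree even about whether replacement is slowed. Change the species, then separately the ancestral calling rule. Try other trees and cutoffs, and backgrounds within edited genes, over 200 bases from recoding sites. Remember that overlapping paths share evidence and short ones offer little. If the deficit disappears under reasonable choices, run your forecast with zero as well.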